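Rebuilding DNA mismatch repair from purified proteins is meant to show which mutants still work. Yet one that fails in cells can pass at ordinary salt and falter when salt rises modestly, possibly because low salt steadies its weakened contacts.

Soft agar assays can similarly hide the growth restraint imposed by p53. Mammary cells carrying growth-promoting genes form colonies with or without it when continuously supplemented. Three days without supplements exposes the difference, possibly by supplying the stress that engages p53.

In both, an undemanding test makes a real defect look harmless.

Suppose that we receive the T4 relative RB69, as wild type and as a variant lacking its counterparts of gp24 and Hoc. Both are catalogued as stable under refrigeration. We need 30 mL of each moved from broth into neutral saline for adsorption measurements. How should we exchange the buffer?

Refrigeration, like low salt or constant feeding, asks little of the system. Pumped filtration adds a load under which missing parts might count, so the catalogue could lead us to overestimate recovery. Here, though, we want to avoid the load, and apply it only as a test.

T4 lacking both gp24 and Hoc can lose infectivity in hollow fiber, possibly because Hoc braces the head. For RB69 this is only a suspicion, to be handled as follows.

1. Default to gravity size exclusion in the final buffer, and titer the void-volume peak.
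2. Before any pumping, pilot an aliquot beside wild type at the intended pressure, flow and number of passes, keeping an unpumped control.
3. Divide output titer times volume by input titer times volume.
4. Scale up only if repeated pilots recover enough infectious phage.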